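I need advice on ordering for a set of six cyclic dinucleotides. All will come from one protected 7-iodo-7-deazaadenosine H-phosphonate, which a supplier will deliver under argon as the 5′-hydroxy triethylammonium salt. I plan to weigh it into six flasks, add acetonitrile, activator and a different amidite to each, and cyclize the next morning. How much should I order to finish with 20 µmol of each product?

Any estimate assumes that your route behaves like the one it is based on, and buying an advanced intermediate has taken a step out of yours. When a step disappears, so does whatever it contributed besides its advertised reaction, and yields from the full procedure may no longer apply.

In this case the missing detritylation also makes the H-phosphonate more soluble in acetonitrile. Straight from the bottle, the salt couples poorly, whether you add extra pyridinium trifluoroacetate or switch to ethylthiotetrazole. All six preparations could fall short together, by an amount that isn't known well enough to budget for.

Plan on treating every portion with acid and pyridine, even though the supplier has removed the DMT. Per mmol, use 12 mL of dichloromethane, 10 equivalents of water and 12 mL of 6% dichloroacetic acid in dichloromethane. Stir for 10 minutes, add 18 equivalents of pyridine, evaporate, and co-evaporate three times with dry acetonitrile. Dissolve the crude residue and couple at 0.1 M with 1.3 equivalents of amidite, leaving out the activator.

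On that route, provisionally allow for about a sixth surviving to final product, which means 0.12 mmol per compound. The figure has little evidence behind it, so order about 1 mmol and take one treated portion all the way through before committing the other five.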